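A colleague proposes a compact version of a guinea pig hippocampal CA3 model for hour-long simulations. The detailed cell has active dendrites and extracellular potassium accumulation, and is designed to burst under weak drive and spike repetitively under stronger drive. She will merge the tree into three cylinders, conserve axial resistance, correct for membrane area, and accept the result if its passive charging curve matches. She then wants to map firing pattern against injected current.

Make agreement in every firing mode the acceptance test. A charging curve cannot show whether bursts and repetitive spikes survive, and this collapse shortens the dendrites. A heavily collapsed Purkinje model loses tonic firing despite added load, while neocortical pyramidal models can lose bursting when dendrites are either too short or too long. Those are different cells, so for CA3 they are grounds for checking.

She should work in this order.

1. Retain the soma and form each cylinder with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, summing over its merged branches.
2. Take C as the ratio of original to reduced dendritic area. Apply it as a multiplier to dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities.
3. Drive both models across the intended current range. If all modes survive, keep the plain collapse and go to step 7.
4. Otherwise, connect soma and chain through one long, thin compartment carrying the dendrites' active and passive properties, and include its area in C. The Purkinje starting size, 400 µm long and 3 µm wide at 250 Ω·cm, is only a first guess here. Sweep length above and below it at her own resistivity, with potassium accumulation and distal densities held constant, scoring every mode.
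5. Sweep accumulation with no connector, beginning with its rate coefficient divided by C. If this alone recovers all modes, leave the connector out.
6. If only the length sweep succeeds, update C for the chosen dimensions, refit accumulation and recheck the modes. If neither succeeds, adjust length and accumulation together or preserve more compartments.
7. Challenge the candidate and the detailed cell with the same perturbation, such as blocking the sodium-potassium pump, and confirm similar responses.

I recommend approving the plan with these firing comparisons replacing the charging curve as the condition for starting the long simulations.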